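How specific is a "specific" marker? The mouse line Ucp1-CreERT2 deletes genes in brown fat, and tests on the likely organs suggest that it acts nowhere else. A broader search with a fluorescent reporter reveals activity in the brain's choroid plexus.

Aldh1l1-CreERT2, known for targeting astrocytes, similarly reaches Schwann cells in the tongue, lowering its target protein in nerves presumed untouched. With both tools, apparent exclusivity depends on where anyone has looked.

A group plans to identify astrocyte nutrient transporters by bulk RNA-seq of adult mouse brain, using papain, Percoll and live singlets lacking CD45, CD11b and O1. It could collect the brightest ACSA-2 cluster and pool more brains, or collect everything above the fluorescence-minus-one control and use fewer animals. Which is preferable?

The second option trusts a marker across its whole range, and any unrecognised population within that range will have its traits attributed to the target. The overlooked territory here is a band of weak staining, where the mouse lines had an overlooked tissue. Including it could make a blood vessel transporter seem astrocytic.

The first option is better. The ACSA-2-intermediate band contains endothelial RNA and also neuronal RNA, although intact adult neurons seldom survive, and the exclusions target neither. Plot each ACSA-2 population on forward versus side scatter, where their profiles differ, to settle the dividing line. Check Pecam1 and Snap25 against unsorted suspension by qPCR, then collect only high cells, accepting the possible loss of some dim astrocytes.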